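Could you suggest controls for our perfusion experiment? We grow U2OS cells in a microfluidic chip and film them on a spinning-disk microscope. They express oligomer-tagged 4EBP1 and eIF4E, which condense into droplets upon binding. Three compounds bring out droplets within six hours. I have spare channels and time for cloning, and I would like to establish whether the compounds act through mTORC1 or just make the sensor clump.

The usual choice is a parallel channel of T37A/T46A/S65A/T70A (4A) cells, with any compound that adds droplets there dismissed as an artifact. The flaw is that real mTORC1 inhibition adds droplets to 4A too, whether expression is low or high. It is not fully on, and you could discard all three compounds wrongly. Here is what I would do.

First, make your constitutive sensor by turning all of 4EBP1's serines and threonines into alanines. The leftover regulation probably involves sites nobody has mapped, so one extra substitution is a gamble. Alanines across RAIP, residues 13–16, are a fallback with thinner evidence.

Second, give a channel to Y54A/L59A, which disrupts eIF4E binding. Droplets there reveal clumping that a saturated sensor would conceal. Skip the aspartate mimic, which can still respond in bright cells.

Third, make a variant with the four major sites intact and the other serines and threonines mutated. If it tracks wild type, the substitutions are not forcing condensation.

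Fourth, perfuse each line with vehicle or 50 nM Torin1 for around 12 hours. Expect a half-time near two hours, but tune delivery on your chip with wild type. Run 4A as well. Other groups have had mixed outcomes, and this advice rests on a single cytosolic design, so see how much yours responds.

Fifth, use inducible expression and compare cells of similar brightness. Count about 50 cells in each of three runs, calling those above ten droplets positive unless your background requires another threshold. Inhibited wild type should reach about 70–90%. Trust the constitutive line only if it is just as high without Torin1 as with it.

Last, run your compounds and blot for endogenous phospho-S6K and phospho-4EBP1, since movies cannot separate kinase effects from phosphatase effects. Don't reject a compound for slow washout. Even after amino acid refeeding, most punctate cells stay that way for three hours.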